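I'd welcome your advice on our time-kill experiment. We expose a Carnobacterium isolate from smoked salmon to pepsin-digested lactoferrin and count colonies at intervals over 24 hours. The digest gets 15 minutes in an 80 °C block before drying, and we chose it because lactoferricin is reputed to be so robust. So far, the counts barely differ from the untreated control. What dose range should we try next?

Change how you stop the pepsin before raising the dose. Your digest may contain little lactoferricin, and heating can reduce the whole mixture's potency by a factor of ten or more. That is unverified for Carnobacterium, so check it.

Halve three independent digests. Titrate one half of each to a steady pH 8.0 with 1 M NaOH, and heat the other. Match pH and salt, then repeat your counts over twofold doses, including an enzyme blank. If heated material consistently needs at least quadruple the dose for equal suppression, abandon the heating step.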